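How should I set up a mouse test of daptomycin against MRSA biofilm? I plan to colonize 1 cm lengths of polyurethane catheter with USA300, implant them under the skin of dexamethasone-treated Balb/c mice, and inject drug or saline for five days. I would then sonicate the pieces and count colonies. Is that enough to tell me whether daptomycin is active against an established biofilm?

It would be enough if counts clearly fell, but a negative result could mislead you. Vancomycin can leave S. aureus counts unchanged in intact tubes and still lower them on pieces split lengthwise. Tissue plugging the lumen may keep drug out, although the contrast could also come from variation between runs. Put both forms into the same mice before you judge daptomycin.

1. Cut all your pieces from one batch. Split half lengthwise before inoculation, making sure every channel is open.
2. Leave them in fetal bovine serum overnight, incubate with 10⁶ cells/mL for 90 minutes at 37°C, and rinse. Plate a few spares to check that adhesion is even.
3. Give each mouse both forms in separate pockets. Lay the split pieces lumen down against the tissue.
4. Wait for untreated counts to plateau, around day 3 in your mice. Then give separate groups saline, daptomycin or a reference drug, such as intraperitoneal vancomycin at 55 mg/kg twice daily for five days. Use several mice per group and USA300 alone.
5. At removal, note which tubes are plugged and which way each split piece faces, then count colonies.
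6. For each form, average log10 CFU within each mouse. Subtract the treated group's mean from the saline group's mean to get the reduction.
7. Repeat the pilot, since runs vary even with split pieces.

Judge daptomycin on its own reductions, whatever vancomycin does. If neither form responds, look into dose, susceptibility and biofilm tolerance. If the two respond about equally, keep your intact tubes. If split pieces respond clearly better, note whether their saline counts were lower, because an easier infection could flatter the drug. Then run the main study on split pieces and report it as activity against tissue-exposed biofilm.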